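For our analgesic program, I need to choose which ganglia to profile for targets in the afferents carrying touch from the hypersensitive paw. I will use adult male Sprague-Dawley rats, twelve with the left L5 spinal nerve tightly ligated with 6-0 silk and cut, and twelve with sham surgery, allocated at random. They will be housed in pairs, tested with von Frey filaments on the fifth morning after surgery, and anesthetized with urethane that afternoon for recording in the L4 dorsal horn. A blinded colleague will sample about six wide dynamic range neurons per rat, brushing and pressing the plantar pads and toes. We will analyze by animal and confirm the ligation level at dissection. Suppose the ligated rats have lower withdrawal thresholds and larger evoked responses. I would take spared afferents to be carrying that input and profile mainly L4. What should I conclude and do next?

Lower thresholds and larger evoked responses could arise from sensitized spared afferents, or from normal afferents feeding a cord made excitable by ectopic firing in the injured L5 neurons. My recordings cannot separate those mechanisms. But I am choosing ganglia by which fibers carry touch from the paw, and both mechanisms give the same answer. The L5 axons are tied and cut, and five days is far too short for them to regrow to plantar skin. Whatever they contribute to excitability, a response locked to brushing a toe has to begin in fibers still connected to it.

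Could those fibers belong mostly to another ganglion? L3 contributes to the medial foot and L6 may contribute a little laterally, but the rat's plantar pads and toes are supplied chiefly by L4 and L5. Recording in the L4 segment does not itself prove the root of entry, since afferents branch across segments, yet with L5 severed I am fairly confident that L4 dominates. Ligating the wrong nerve would undo that reasoning, and the dissection covers it.

Incidental damage to L4 during surgery could add injury transcripts to the profile, although it would not reroute the input through L5. Urethane and surgical exposure are shared with the shams, while blinding and analysis by animal make it unlikely that neuron selection or a few responsive rats produced the difference. Cutting roots acutely would mostly confirm what the anatomy already tells me.

I will conclude that spared afferents, mainly in L4, carry the evoked input, while leaving open where the amplification occurs. The experiment goes ahead as designed, and if the results come out as supposed, I will profile the left L4 ganglia from ligated and sham rats.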